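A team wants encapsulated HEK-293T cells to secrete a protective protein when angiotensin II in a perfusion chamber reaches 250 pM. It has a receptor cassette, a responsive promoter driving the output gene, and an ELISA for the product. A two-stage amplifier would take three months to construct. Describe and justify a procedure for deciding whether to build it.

Model answer: The decision rests on a threshold measured in bulk, which depends on how the components are distributed among cells. When gene copies are scattered very unequally, cells probably differ so much in receptor content, leak and inducibility that the bulk threshold misreports what the circuit can do.

Here the tempting shortcut, transient co-transfection, creates that scatter. For angiotensin II sensing in these cells it can conceal more than a hundredfold in sensitivity, so the team might spend three months solving a problem of delivery. Varying the DNA input alters the average and should not be assumed to cure it.

The team should decide using a selected pool with at least the receptor integrated. It should place the cassettes in separately marked Sleeping Beauty transposons, deliver them with transposase, and select for about ten days. It should then expose triplicate wells to vehicle and 1 pM to 10 µM ligand for 24 hours and fit the EC50. Output near 250 pM must also be graded and exceed the vehicle mean plus three standard deviations. Marginal performance calls for screening a few dozen clones, and only a remaining shortfall justifies the amplifier.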